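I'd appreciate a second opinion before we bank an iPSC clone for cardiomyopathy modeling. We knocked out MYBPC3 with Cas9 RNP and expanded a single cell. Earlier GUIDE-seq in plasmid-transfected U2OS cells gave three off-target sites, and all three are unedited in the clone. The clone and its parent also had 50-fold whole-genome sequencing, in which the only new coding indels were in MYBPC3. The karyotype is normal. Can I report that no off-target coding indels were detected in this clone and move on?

Your whole-genome comparison of a single-cell clone settles this. Cell-line hits can mislead when they decide where you look in RNP-edited primary cells, because editing may fall elsewhere, and predicted sites then need deep sequencing too. Your search did not depend on any candidate list, and an indel in the founding cell would appear in roughly half the reads or more.

Go ahead and bank it without an expanded panel. Report the coverage and calling criteria, and apply the statement to this clone's adequately covered coding regions.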